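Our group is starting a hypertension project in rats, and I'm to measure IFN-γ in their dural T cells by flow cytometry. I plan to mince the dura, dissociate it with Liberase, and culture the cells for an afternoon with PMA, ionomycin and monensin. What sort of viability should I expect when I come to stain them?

Treat poor viability as a risk to check. In mouse dura, immune cell viability is substantially better when tissue is stimulated whole and then digested, but that may not carry over to rats or Liberase.

Run a few matched rat duras each way on one day, with shared reagents, counting beads and unstimulated controls. Add cells left in the stimulation medium back to the digest. Choose whole-tissue stimulation if it delivers a higher absolute number of live T cells without weakening IFN-γ staining. Otherwise, carry on with your plan.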